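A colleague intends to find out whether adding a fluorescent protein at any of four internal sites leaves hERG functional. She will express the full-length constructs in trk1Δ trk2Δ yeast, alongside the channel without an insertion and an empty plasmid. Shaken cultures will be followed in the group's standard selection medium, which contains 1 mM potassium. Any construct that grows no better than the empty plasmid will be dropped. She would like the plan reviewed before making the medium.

The standard medium holds too little potassium for this channel. Intact hERG gives no growth under 2 mM KCl, though it rescues at 5 and 10 mM, so her rule would discard good constructs along with bad ones. Only one strain underlies those numbers, and other groups' findings are mixed. She should therefore locate the range herself.

She should raise the insertion-free and empty-plasmid cultures in 100 mM KCl, rinse them thoroughly with pure water, and compare replicates from 0 to 100 mM, with close steps up to 35 mM. Inducing medium at pH 6.0, a starting OD450 of 0.05 and four to five days at room temperature are suitable. Both should grow alike at the top concentration.

The right setting gives the greatest repeatable rate difference while the empty plasmid stays flat. A nonconducting channel, similarly expressed and similarly present at the surface, must fail there too.

Approve the insertion test once these controls pass, with all three included. If they never do, she should check expression and assess the insertions another way.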